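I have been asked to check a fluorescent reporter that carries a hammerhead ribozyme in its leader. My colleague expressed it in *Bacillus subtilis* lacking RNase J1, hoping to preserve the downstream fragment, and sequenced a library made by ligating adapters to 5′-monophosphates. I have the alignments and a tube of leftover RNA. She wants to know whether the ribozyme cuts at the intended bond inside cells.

First I need to ask whether this library can see the product. A hammerhead leaves a 5′-hydroxyl, so the first nucleotide after the cut, +1, cannot take the adapter. In this strain, though, hydroxyl ends made by the glmS ribozyme and EndoA lose two nucleotides to an unidentified activity, which leaves a ligatable monophosphate. If ours behaves likewise, I will find +1 nearly empty and a peak at +3, perhaps with others beyond it. Reading that literally, I would tell her that a working ribozyme miscuts.

Extending this to a hammerhead is an inference, so I will test it. I will split the leftover RNA, treat half with polynucleotide kinase, and build both libraries. A +1 peak that appears with kinase, alongside +3 in both, would support correct cleavage followed by trimming. A catalytically inactive ribozyme should lose both ends, relative to local RNA abundance.

If doubt remains, I will map the upstream 3′ end, after dephosphorylation, in a strain lacking the four known 3′ exonucleases. It should abut +1.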